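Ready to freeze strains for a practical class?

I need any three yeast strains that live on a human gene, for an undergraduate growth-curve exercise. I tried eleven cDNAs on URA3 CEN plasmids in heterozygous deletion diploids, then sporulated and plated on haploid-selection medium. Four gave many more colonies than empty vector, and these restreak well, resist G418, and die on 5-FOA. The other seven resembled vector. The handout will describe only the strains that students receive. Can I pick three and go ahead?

Yes, go ahead. A clear excess over vector, together with the deletion marker and dependence on the plasmid, is the usual basis for accepting a replacement, and you have four that qualify.

Extra work becomes necessary when someone wants to say that a gene cannot complement. Haploid-selection plates can miss real rescue, including weak rescue, so that claim calls for tetrad dissection of every negative. You need any three working strains and are describing only those. A missed replacement among the other seven would change nothing about your class.

Choose the three that grow most conveniently, purify single colonies, and freeze them, with the fourth as a spare. In your own records, list the remaining seven as "not detected by plating, untested by dissection" so that nobody later takes them for proven failures.

The assay's performance varies from lab to lab, and there is little evidence on how often its positives mislead. Check your thawed stocks once more on G418 and 5-FOA before term starts.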